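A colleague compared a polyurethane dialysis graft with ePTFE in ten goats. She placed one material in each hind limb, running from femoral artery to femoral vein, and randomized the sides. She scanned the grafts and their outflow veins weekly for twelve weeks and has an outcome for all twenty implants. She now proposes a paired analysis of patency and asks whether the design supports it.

The design is sound, and she should proceed. Two shunts in one goat can endanger the brain when both empty into the jugular veins, where stenosis may obstruct drainage from the head. Evidence for that is mixed across labs, and she should check it with jugular imaging if she ever moves to the neck. Her shunts empty into femoral veins, leaving both jugulars intact, so that hazard gives her no reason to abandon pairing. She should compare the materials within each goat, include all twenty grafts, and report the difference with its confidence interval.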